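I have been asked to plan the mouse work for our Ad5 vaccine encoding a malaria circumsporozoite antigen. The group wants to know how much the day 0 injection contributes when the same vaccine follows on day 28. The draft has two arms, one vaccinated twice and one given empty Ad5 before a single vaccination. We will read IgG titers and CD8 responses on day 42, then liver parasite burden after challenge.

A quick subtraction of these arms would probably credit the prime with too much. Mice that have met Ad5 usually make weaker antibody and CD8 responses to whatever it later encodes, sometimes none, so my control could fall well below an ordinary single dose.

Above all, I need a buffer-then-vaccine arm (B) as the primary comparator for two vaccinations (A). I will keep the empty-vector arm (C) and add buffer twice as the challenge baseline, matching dose, route and timing.

On mean log values, A − B answers the group's question. It splits into C − B, the vector's effect, and A − C, the antigen's contribution. I will put a two-sided confidence interval on C − B separately for IgG, CD8 cells and liver burden, and confirm exposure with anti-Ad5 titers.

Could the bias run the other way? Antibodies occasionally rise after Ad5, as with fiber-displayed epitopes or, inexplicably, Friend virus antigens. I expect suppression with our insert, but labs disagree, so I must check the sign in our own mice.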